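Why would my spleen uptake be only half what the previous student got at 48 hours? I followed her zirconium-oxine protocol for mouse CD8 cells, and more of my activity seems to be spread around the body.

My best bet is that less of your zirconium stayed in healthy cells, either because they were stressed during labeling or because unbound tracer went in with them. The same protocol can give a very different dose per cell if your cell count or labeling yield differs from hers. The next possibility is that your cells are healthy but home differently.

The quickest clue is where the extra activity went, so compare your organ values with hers. More in the skeleton, especially the joints and spine, means released zirconium. More in the liver, or lingering in the lungs, suggests damaged or clumped cells. Diffuse blood, kidney and soft tissue activity points toward tracer carried over from the labeling. Check the tail too, since a partly missed injection lowers spleen uptake, and compare spleen weights, because a spleen twice the size can halve the uptake per gram.

For the next batch, match her kBq per million cells, staying around 10 to 20 if you have no record. Label for about 15 minutes in serum-free PBS, keep DMSO or ethanol low, wash two or three times including a wash in serum-containing medium, and inject promptly through a checked tail vein. Spin down a sample of the final dose, aiming for over 95% of the activity in the pellet and over 90% viability. Keep labeled and unlabeled aliquots in culture for 48 hours, because radiation damage often isn't visible at injection. Poor survival calls for less activity or oxine, while a hot supernatant at the start calls for better washing.

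If those checks pass, compare activation state, days in culture and recipient conditioning with her notebook. Naive and central memory CD8 cells home well to lymphoid tissue, whereas effectors spread more into lung, liver and other tissues, and CD44 and CD62L staining will show which you have. If it's still unclear, inject congenically marked cells with and without zirconium and count them in the spleen by flow.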